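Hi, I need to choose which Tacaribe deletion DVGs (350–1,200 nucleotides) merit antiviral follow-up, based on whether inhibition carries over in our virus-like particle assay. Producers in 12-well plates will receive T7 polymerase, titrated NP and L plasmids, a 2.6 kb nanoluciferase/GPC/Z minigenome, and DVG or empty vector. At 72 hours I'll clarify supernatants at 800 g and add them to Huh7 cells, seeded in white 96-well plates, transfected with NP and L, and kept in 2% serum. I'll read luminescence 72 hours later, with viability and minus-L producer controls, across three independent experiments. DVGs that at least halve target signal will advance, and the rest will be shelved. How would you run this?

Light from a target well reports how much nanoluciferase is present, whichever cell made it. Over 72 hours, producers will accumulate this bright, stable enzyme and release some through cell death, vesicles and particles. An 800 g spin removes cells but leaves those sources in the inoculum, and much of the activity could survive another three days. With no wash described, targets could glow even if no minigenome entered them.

A wash after adsorption should remove most of this background. The deeper question is what limits new reporter synthesis in the targets, because the screen works only if a DVG can change it. A DVG could reduce the number of minigenomes delivered, or arrive alongside them and compete for NP and L. Transfecting targets with those same proteins works against both effects. Plentiful machinery leaves little to compete for, and 72 hours of amplification could bring unequal inputs to a similar plateau. Titrating the producer plasmids does nothing to prevent this. An effective DVG could therefore miss the cutoff in all three experiments while viability and minus-L controls look perfect.

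Are the target helpers necessary? Incoming nucleocapsids bring NP and L with them, so untransfected cells should make some reporter, and nanoluciferase may make that measurable. Both this margin and the extent of any masking need checking.

The assay should use untransfected Huh7 cells as the primary targets, with the same supernatants on NP/L-transfected cells in parallel, and all wells washed after a few hours. Once the empty-vector signal in untransfected cells clearly exceeds the minus-L background and falls with dilution, advance DVGs that halve it, even if supplemented cells show no effect.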